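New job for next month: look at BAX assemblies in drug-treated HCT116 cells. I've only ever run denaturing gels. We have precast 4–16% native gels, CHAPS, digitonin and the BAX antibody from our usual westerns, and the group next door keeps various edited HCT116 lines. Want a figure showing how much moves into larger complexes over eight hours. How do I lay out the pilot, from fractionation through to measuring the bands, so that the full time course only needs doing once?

I'd run blue native gels on cytosolic and heavy membrane fractions, using the pilot to settle detergent, loading and timing. Ask next door for BAX knockout cells, ideally with their parental line, because your antibody may behave differently on native protein.

1. Treat for 0, 4 and 8 hours, with an 8 hour vehicle, treated knockout and a positive control such as ABT-737 plus S63845, around 1 µM each. Allow one 10 cm dish each, add 10 to 20 µM Q-VD-OPh to limit cell loss (unless your drug needs caspase-8), and collect floaters.

2. Permeabilise in 0.025% digitonin in isotonic buffer with protease inhibitors for 10 minutes on ice, checking with trypan blue. Spin at 13,000 g for 5 minutes and keep the cytosol.

3. Split the membranes between 1% digitonin and 1% CHAPS for 30 minutes on ice, then clear at 20,000 g. Avoid Triton and NP-40, which activate BAX.

4. Add G-250 to a quarter of the detergent concentration and load about 20 µg, plus 10 and 40 µg of the positive control. Run cold at 150 V with a native ladder, changing to light blue cathode buffer a third of the way down.

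5. Transfer to PVDF, fix in 8% acetic acid and destain in methanol. If signal is weak, expose the epitope with warm SDS and reducing agent before trying another antibody.

6. Run equal cell equivalents of all fractions, including the insoluble pellet, on SDS gels for BAX, tubulin, VDAC and cytochrome c.

7. Expect a ladder or smear. Using unsaturated images, divide background-subtracted signal above a fixed cutoff, say the 146 kDa marker, by the whole lane. Plot this alongside the membrane share of BAX from the SDS blots.

Go ahead once the knockout is clean, the signal is linear and one detergent clearly separates treated from vehicle. Then run five or six times bracketing the rise, in three independent replicates, staggering dosing to harvest together. Compare a fresh and a frozen pilot aliquot too, so you know whether you can bank backups.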